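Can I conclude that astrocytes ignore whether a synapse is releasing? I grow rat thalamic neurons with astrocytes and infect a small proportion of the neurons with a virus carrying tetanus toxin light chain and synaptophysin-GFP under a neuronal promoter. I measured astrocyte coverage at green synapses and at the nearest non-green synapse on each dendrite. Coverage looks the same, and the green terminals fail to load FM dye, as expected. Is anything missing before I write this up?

**Accepted answer:** You could be reporting no effect after comparing silent synapses with other silent synapses. The toxin is an enzyme, so expression too weak to give visible GFP can still eliminate intact VAMP2. No GFP cutoff removes those terminals. If they make up a fraction f of your controls, you see roughly (1 − f) times the real difference, however many synapses you measure.

The main fix is to change the control group:

1. On the same day, give sister cocultures either your toxin virus or a matched virus carrying only synaptophysin-GFP. Aim for equally sparse labeling.
2. Measure coverage only at synapses with clearly green terminals in both groups. Your controls are now toxin-free and come from the same kinds of infected neurons.
3. Avoid postsynaptic cells with GFP in the soma or dendrites, as they may express toxin themselves.
4. Treat each coverslip as one treated unit, with culture preparation as a block.

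Then verify both sides:

5. Label parallel coverslips for bassoon and with an antibody that recognizes only uncleaved VAMP2. Choose terminals without viewing VAMP2.
6. Count the fraction lacking VAMP2 among non-green terminals in toxin cultures (q), green terminals in toxin cultures (s), and terminals in toxin-free cultures (b). Your contamination is f ≈ (q − b)/(s − b). Support for this problem is qualitative and comes from one culture system, so your value could be large or small.
7. Repeat depolarization-evoked FM loading in both groups. Include a time before synaptogenesis if your claim is about how coverage develops.

Compare overall activity too. Separate cultures can fire differently, so this design alone won't prove that astrocytes respond to individual synapses. Your neighbor analysis remains useful if f proves small or you verify each control terminal by intact VAMP2 or vesicle recycling. Coverage may truly be independent of release, but your current data leave that open.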